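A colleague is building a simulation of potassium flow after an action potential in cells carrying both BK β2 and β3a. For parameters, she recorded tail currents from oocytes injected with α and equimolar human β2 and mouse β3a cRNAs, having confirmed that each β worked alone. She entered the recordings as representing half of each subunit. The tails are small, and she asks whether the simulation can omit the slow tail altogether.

Keep the tail for now, because these recordings do not represent equal incorporation. In oocytes, β2 outcompetes β3a roughly fourfold or more, so equal doses yield β2-like currents despite β3a's good solo expression and faster inactivation. The simulation would understate β3a's contribution.

She should hold β2 level with α and record with 4-, 8-, 12- and 24-fold more β3a, using one oocyte batch and unchanged stocks. For an excess R, the effective β2 fraction is p = s/(s + R). She should fit one advantage, s, across the series before choosing an assembly model, then parameterize the tails against p.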